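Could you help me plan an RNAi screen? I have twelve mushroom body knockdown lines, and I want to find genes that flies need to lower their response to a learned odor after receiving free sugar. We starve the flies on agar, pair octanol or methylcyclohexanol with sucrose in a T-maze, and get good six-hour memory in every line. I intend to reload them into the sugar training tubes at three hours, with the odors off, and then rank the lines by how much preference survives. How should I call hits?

First move the second sugar exposure into agar vials like your starvation housing, with no added odor. Sucrose in maze tubes tends to leave memory intact, so even your genetic controls could look like hits. Adding a novel odor also protects the memory.

Three hours after training, tip each genotype into vials lined with dried-sucrose paper for five minutes. Handle matched groups in parallel on plain paper. Return both to sugar-free agar and test at six hours.

Score each test as (flies choosing the rewarded odor − flies choosing the other) / total. Average two reciprocally trained sets per replicate, and collect at least ten replicates per condition.

Before screening, confirm that sugar lowers the score in your parental controls, since the evidence for this effect comes from one laboratory. Check satiety too: neither five minutes of ordinary food nor sucrose three hours before training should lower it.

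Call a hit when a line remembers after plain paper but loses less after sucrose than its controls, judged by the genotype-by-treatment interaction with correction for multiple comparisons. Describe hits as affecting the reduction of memory expression, because this assay cannot establish erasure.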